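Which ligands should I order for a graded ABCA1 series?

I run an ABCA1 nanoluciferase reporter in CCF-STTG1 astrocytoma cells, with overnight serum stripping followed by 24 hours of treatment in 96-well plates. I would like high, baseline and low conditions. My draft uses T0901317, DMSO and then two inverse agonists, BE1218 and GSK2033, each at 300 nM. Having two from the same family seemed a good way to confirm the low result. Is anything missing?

Best answer: Expect BE1218 to land between DMSO and T0901317. Despite its name tag and family, it acts as a partial agonist on this kind of reporter. SR9238 is a likelier partner for GSK2033 below baseline.

Reports on BE1218 conflict, so run dilution curves before fixing conditions. Express each reading as 100 × (compound − DMSO)/(T0901317 maximum − DMSO). At 300 nM, values convincingly below zero mean "low", and positive values well short of 100 mean "intermediate". Measuring SRC1 coactivator recruitment to LXRβ adds support, but take the response size from cells.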